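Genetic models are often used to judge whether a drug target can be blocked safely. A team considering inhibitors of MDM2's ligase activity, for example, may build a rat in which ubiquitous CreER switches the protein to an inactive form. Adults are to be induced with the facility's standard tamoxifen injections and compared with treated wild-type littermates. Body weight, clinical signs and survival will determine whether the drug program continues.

A safety verdict should not hinge on how the model was induced. In mice with E3-dead MDM2, intraperitoneal tamoxifen in oil can cause life-threatening intestinal damage, probably by stressing the gut as p53 rises. Equal subcutaneous doses can be tolerated and recombine about as well. Treated wild-type animals reveal nothing of this, because injury also requires the mutation. A usable target could thus be wrongly abandoned.

The evidence is confined to small numbers of mice with one allele, so rats need their own approved pilot. Choose a dose established for rats and give it by each route to a few mutants and Cre-positive wild-type littermates. Weigh daily, with humane endpoints fixed beforehand. Taking days 5 and 10 as starting points, examine gut histology, p53 accumulation and recombination by allele-specific PCR.

If switching matches and only intraperitoneally dosed mutants fall ill, run the main assessment subcutaneously. Confirm at necropsy that switched cells remain, and measure lipase, ALT and AST along the way, since steady weight does not exclude pancreatic or liver injury.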